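Purifying human UDP-glucose dehydrogenase from bacteria is meant to provide uninhibited enzyme for kinetic work. However, a bacterial metabolite resembling its natural inhibitor stays bound, so the enzyme starts out partly inhibited. An alkaline borate wash removes it.

Brain slices are used to watch a drug drive neurotensin receptors into neurons. Slicing probably releases the tissue's own peptide and starts the process early, so slices are rested in a reversible blocker. Both preparations can arrive already treated.

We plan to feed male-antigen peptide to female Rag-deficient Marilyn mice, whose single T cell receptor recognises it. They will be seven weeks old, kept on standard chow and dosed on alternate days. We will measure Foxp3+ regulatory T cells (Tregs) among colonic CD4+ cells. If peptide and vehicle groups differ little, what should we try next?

Here too, an input is added where an equivalent may exist, and a response already under way leaves less room for an increase.

| Part | Enzyme | Slice | Mouse |
|---|---|---|---|
| Added input | Inhibitor | Drug | Peptide |
| Prior supply | Metabolite | Probably native peptide | Possibly gut antigens |
| Way to reduce it | Wash | Blocker | Purified diet |

We might wrongly conclude that antigen cannot induce Tregs here. Unlike the wash, though, a diet change cannot be expected to clear everything.

The precedent is Rag-deficient DO11.10 mice. Never given their antigen, ovalbumin, they can surpass wild type in gut Treg percentage, with essentially no thymic and few splenic Tregs. This partly diet-dependent population looks thymic by Helios, Neuropilin-1 and demethylation. Evidence across laboratories is mixed, and extending it to Marilyn is conjecture.

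Before raising the dose, count Tregs in untreated colon, spleen and thymus, on chow and on purified diet begun before weaning. If the background falls, repeat both groups on that diet, recording numbers and percentages.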